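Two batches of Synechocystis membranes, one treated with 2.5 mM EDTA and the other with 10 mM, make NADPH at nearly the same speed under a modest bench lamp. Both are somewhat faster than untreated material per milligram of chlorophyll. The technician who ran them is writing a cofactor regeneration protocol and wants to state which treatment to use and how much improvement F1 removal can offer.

The usual reading is that equal rates mean uncoupling is complete at the lower dose, but that assumes both batches absorb equal light. EDTA also releases phycobilisomes, antennae that a chlorophyll assay cannot see. In dim light, approximately:

Observed rate ratio = uncoupling gain × fraction of light capture retained.

More EDTA increases the first factor and decreases the second, so their product can stall near 1.3 when a gain of about 2 is available. To obtain that gain, equalize light capture.

Strip with 10 mM EDTA, sonicate, and wash twice into buffer with 10 mM MgCl₂. Per milliliter, mix membranes holding 5 µg chlorophyll with purified phycobilisomes holding about 18 µg phycocyanin and 9 µg allophycocyanin. Reconstitute unstripped controls too. Leave for 20 minutes in darkness at room temperature, pellet, and assay, increasing the antennae until more adds nothing.

Specify a dose that then approaches the reconstituted control with 2 mM ADP and 5 µM FCCP. Whether 2.5 mM suffices is unsettled, so put that batch through the same test.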